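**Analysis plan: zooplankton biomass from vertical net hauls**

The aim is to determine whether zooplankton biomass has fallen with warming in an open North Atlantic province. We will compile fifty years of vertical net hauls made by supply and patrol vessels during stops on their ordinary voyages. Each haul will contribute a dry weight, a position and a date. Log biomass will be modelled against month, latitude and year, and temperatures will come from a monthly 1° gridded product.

Before interpreting biomass, we will establish whether the haul locations warmed at the provincial rate. In towed-recorder sampling of the open North Atlantic, temperatures at sampled locations can stay flat or fall while the province warms, despite adjustment for latitude and month. The discrepancy can be as large as the warming itself, roughly 0.01–0.02°C per year, or larger. For these net hauls, we assume neither agreement nor mismatch.

From the same temperature product, we will assemble the cell-months containing hauls and the complete provincial grid for the same years. Provinces that are largely ice-covered or reach far beyond the voyages will be ineligible. Each dataset will be fitted with:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

The decision will rest on the two estimates of b and their 95% intervals, since a constant offset does not alter a trend. If they agree, biomass will be interpreted against the regional warming rate. Otherwise, we will publish both slopes and state the biomass trend for the hauled samples alone.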